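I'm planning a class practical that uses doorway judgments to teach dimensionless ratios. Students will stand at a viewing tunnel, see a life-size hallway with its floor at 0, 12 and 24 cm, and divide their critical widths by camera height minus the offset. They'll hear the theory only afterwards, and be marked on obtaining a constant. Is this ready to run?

You needn't worry much about students producing the expected answer, since they won't know it yet. But the worksheet obtains a perceptual quantity by arithmetic alone. A relation that holds between experienced quantities can vanish when one is swapped for its nominal value.

Your subtraction pins eye level to the vanishing point. People can perceive it well above or below there, and it can creep up with the floor, for no established reason. Careful students could thus get rising ratios and lose marks for good data.

Add a closing exercise at the same tunnel. With the door at 90 cm, each student slides a line to apparent eye level six times per floor, three downward and three upward. They measure from that scene's door base to their mean setting, then multiply by simulated door distance over screen distance. Have them tabulate ratios using both this height and the geometric one, and mark the comparison, since neither is guaranteed to be constant.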